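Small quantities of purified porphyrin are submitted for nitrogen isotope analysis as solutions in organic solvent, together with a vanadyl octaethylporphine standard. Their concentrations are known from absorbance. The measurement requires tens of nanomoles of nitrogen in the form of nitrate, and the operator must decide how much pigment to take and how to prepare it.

1. Make 0.05 M potassium persulfate in 0.5 M NaOH. This oxidizes the dried standard almost completely without ultraviolet pretreatment; weaker recipes probably fail for lack of base.
2. Take one mole of pigment per four of nitrate wanted. Borrowing a low published yield would overshoot.
3. Dry, add 1 mL, and autoclave sealed (try 55 minutes at 120°C), because heat activates persulfate.
4. Measure recovery, questioning alkalinity before solubility if it is poor.
5. Pre-irradiate other materials until untreated splits give equivalent yields and δ15N, since evidence covers only pure standards.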